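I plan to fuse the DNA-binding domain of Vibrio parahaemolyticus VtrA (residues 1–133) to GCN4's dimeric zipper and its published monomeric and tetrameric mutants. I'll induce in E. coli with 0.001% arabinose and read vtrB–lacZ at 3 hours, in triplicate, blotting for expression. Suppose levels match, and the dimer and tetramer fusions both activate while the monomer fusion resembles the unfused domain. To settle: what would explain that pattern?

Let's ask what each component does besides its intended job, starting with the zippers. Could they adopt different states once attached to VtrA? These coiled coils are largely self-contained, with assembly set by their core residues, so they usually transfer well. To overturn the interpretation, both active zippers would have to fail to assemble yet activate by some other route that the closely related monomer mutant lacks. That is unlikely. The monomer behaving like the unfused domain also suggests that it has little residual association. What remains uncertain is exact stoichiometry, since a tetramer could work as two pairs, and DNA could gather dimers into larger assemblies.

A zipper also adds bulk and charge, and could stabilise the protein. The monomer fusion controls for most of the added sequence, and matched blots argue against abundance. A blot doesn't prove folding, but mutations in an appended zipper are unlikely to unfold the separate VtrA domain. GCN4's own DNA recognition lies in its basic region, which a zipper-only fusion omits.

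Then we have the inducer, host and reporter. Arabinose at 0.001% can induce cells unevenly and may be consumed, but those effects are shared across constructs and would hardly sort them by zipper type when expression matches. E. coli lacks the native partner VtrC, and our constructs lack the membrane and periplasmic segments, so bile sensing is bypassed. LacZ is made separately from the fusions, so the zippers have no evident way to alter its assembly or substrate turnover.

We can best explain the pattern by oligomerisation activating the VtrA DNA-binding domain. Bringing copies together probably strengthens binding at the vtrB promoter or positions them to promote transcription. A dimerising zipper is sufficient, and a tetramerising one is also compatible. This supports oligomerisation as the native switch, without establishing how many subunits full-length VtrA uses in the membrane.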